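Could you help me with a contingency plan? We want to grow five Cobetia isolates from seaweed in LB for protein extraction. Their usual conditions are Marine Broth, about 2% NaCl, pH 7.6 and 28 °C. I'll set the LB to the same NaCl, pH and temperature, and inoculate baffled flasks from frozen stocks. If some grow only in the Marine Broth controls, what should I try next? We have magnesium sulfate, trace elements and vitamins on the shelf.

Most people would first suspect pH, since LB is ordinarily less alkaline than Marine Broth, but you are already adjusting that.

What I would question is the idea that supplying the same amount of an ingredient means the need for it is still met. That amount is known to be enough in only one background. Replace the background and the requirement may move, producing a failure that looks just like the loss of something essential.

For you, 2% NaCl might be too little in LB. You could spend weeks on those supplements and decide that the isolates are fastidious when they only need more salt.

In the related genus Halomonas, the salt requirement does depend on the base medium, and raising NaCl to 8% restores growth in about three quarters of low-salt failures. Marine Broth's other salts add to its total salinity, which may be part of it, but the cause is unknown. I can only suspect that Cobetia behaves similarly.

To find out, make your next medium 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, without supplements. Run it beside your 2% LB and Marine Broth at 28 °C, and give frozen inocula 14 days. If salt is sufficient to fix the problem, the 8% culture should grow, and grow again on subculture in the same medium. If both LB versions fail, keep that isolate in Marine Broth while you try an intermediate salt level or single supplements, and report a nutrient requirement only when adding that component restores growth.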